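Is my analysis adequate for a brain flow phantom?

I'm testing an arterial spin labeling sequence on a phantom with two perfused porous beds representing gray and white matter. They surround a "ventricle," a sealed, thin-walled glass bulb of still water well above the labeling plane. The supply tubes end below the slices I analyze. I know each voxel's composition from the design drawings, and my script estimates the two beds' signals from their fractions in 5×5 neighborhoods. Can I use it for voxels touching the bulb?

Best answer: Difference signal arises wherever labeled water has arrived by readout. In a living brain that includes cerebrospinal fluid and the arteries crossing it, so omitting a fluid term inflates neighboring gray matter estimates. Your bulb is sealed and lies away from the labeling plane, so its water carries no label and cancels on subtraction.

Go ahead with your script. Solve ΔM = p1·m1 + p2·m2 by least squares, with each p being that bed's fraction of the whole voxel, and convert the fitted signals m to flow as usual.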